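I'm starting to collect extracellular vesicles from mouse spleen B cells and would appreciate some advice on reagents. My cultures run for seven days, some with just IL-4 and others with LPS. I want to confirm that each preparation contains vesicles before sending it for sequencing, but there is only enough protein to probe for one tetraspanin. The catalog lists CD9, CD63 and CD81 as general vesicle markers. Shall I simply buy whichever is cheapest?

Buy anti-mouse CD9, because the stimulus determines which of these markers you will see. Vesicles from your IL-4-only cultures should blot reliably for CD9, but not for CD81 or CD63. CD81 turns strong with LPS, while CD63 needs LPS plus IL-4 to do so. Either could wrongly disqualify your IL-4 samples. Probe both groups for CD9 at about 10 µg per non-reducing lane, and require a band above that from identically processed cell-free medium. The evidence is modest, so test one preparation from each group first.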